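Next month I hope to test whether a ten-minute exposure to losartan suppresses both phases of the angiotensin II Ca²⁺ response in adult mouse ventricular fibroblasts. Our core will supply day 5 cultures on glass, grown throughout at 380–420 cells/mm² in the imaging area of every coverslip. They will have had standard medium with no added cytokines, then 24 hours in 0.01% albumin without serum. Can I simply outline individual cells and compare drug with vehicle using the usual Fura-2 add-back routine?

Yes, the usual routine suits these cultures. This assay runs into trouble when the fibroblasts have grown sparsely on glass, where they become myofibroblast-like, release less Ca²⁺ and show no measurable entry. A comparison can also mislead when one group is more crowded than the other. Your cells will have grown above about 300 cells/mm², at the same density in both groups, so neither problem applies.

Assign coverslips from each heart to losartan or vehicle. Load them with 5 µM Fura-2 AM at room temperature for 30 minutes, give the ten-minute pretreatment, and keep drug or vehicle present during the recording. After a baseline, add 100 nM angiotensin II in Ca²⁺-free buffer containing 300 µM EGTA. That transient is release. Once it subsides, bring back 2 mM Ca²⁺ and take the second rise as entry.

Outline the cells, subtract background, and measure each rise in the 340/380 ratio from the level just before it. Then average by heart and compare losartan with vehicle as you planned.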